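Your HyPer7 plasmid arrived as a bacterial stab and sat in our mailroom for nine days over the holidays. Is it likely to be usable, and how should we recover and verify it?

Yes, it is very likely fine. Stabs are made for shipping at room temperature, and E. coli usually survives in them for weeks unless the agar dries out or overheats.

Dip a sterile loop into the stab track and streak onto LB agar with the antibiotic listed for your construct, typically 100 µg/mL ampicillin or 50 µg/mL kanamycin. Grow overnight at 37 °C, or at 30 °C for lentiviral or AAV backbones to limit recombination. Keep the stab at 4 °C meanwhile.

Pick two or three colonies into 5 mL of selective LB each. The next day, freeze some of each culture in 20% glycerol at −80 °C and miniprep the rest. Whole-plasmid sequencing is the easiest verification because it covers the sensor, targeting tag and backbone. A diagnostic digest plus Sanger sequencing of the insert also works. In transfected cells, 100 µM peroxide should raise the ratio of green emission excited at 488 nm to that excited at 405 nm.

If nothing grows within two days, recheck the antibiotic, then put a piece of the stab agar into selective broth overnight and streak that. Even dead bacteria often yield enough plasmid to transform fresh competent cells, so try a miniprep of the remaining material before requesting a replacement.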